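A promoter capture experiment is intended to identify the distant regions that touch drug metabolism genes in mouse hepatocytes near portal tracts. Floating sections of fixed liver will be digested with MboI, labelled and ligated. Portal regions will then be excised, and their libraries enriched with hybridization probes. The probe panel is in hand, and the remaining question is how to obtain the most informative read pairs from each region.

Thick sections seem to offer strength and more DNA, but that DNA counts only if it is cut. Each junction needs two cut ends, so if sites are cut independently with probability p, junction yield scales roughly as DNA mass × p². Capture cannot enrich junctions that never formed.

For MboI in liver, p is low beyond about 10 µm. Therefore cut at 8–10 µm, gaining strength from 1% paraformaldehyde for 4 h at 17°C. Verify this provisional limit on gels of MboI digests at several thicknesses, since micrococcal nuclease cuts thicker tissue regardless.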